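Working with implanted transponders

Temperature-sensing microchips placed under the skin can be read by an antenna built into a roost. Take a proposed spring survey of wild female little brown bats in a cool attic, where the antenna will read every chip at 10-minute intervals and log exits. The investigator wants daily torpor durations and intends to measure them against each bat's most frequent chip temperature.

A frequent temperature need not be a warm one. With external tags, some wild female little brown bats at a cool site read cold for days, lowering their own cutoffs until cold stretches pass as normal. Should implants show that pattern, they will undercount torpor too. Plot each record with air temperature and exits, and mark the mode, pre-exit value and 80th percentile. The last is warm only if over about a fifth of readings are. Use only a reference among warm readings, flag bats without one, and report daily minimum temperatures alongside durations.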